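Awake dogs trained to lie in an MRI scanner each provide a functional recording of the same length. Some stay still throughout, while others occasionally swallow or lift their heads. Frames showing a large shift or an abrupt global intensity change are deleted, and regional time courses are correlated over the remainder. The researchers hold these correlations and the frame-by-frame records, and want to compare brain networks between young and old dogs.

Deleted frames contribute nothing to the average motion of those kept. Keeping K of N frames gives mean displacement Σd/K over survivors, which can look ordinary however small K becomes. Yet connectivity's sampling error grows roughly as 1/√K, and leftover artefact can bias it. A clean motion check therefore leaves data loss untested.

So correlate every connection across dogs with mean displacement, N − K and K/N (the last two are equivalent here). Permute each measure, seeking over 95% overlap between observed and permuted correlation densities. If any fails, revisit denoising or exclusions and retest.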